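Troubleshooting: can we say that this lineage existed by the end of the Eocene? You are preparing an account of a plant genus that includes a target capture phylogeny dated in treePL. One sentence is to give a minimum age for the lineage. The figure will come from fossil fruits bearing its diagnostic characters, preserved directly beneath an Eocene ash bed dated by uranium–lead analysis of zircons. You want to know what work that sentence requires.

An age calculated from sequences depends on the analysis that produced it, even when the branching order holds steady. With treePL and a single fossil, one plant family at least can show crown ages around 15–20 million years apart from the same reads. When a claim rests on such an age, it is sensible to re-date under several sample filters, examine alignment and dating settings separately, and give the spread.

Your figure, however, comes from a fossil and the rock above it. No read, alignment or smoothing value enters the calculation, so repeating the molecular dating cannot alter it. Follow the ordinary procedure for a fossil minimum.

1. Cite the specimens and their repository, so that another worker can examine the same material.

2. List the characters that place the fruits in the lineage. State whether they establish membership of the crown group or only of the broader lineage including its extinct stem relatives, and word the claim to match.

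3. Document the position of the fossil layer relative to the ash. In an undisturbed succession, fruits beneath the ash were buried before it fell, so the ash supplies a minimum age.

4. Quote the radiometric date with its published uncertainty and source. For a conservative minimum, subtract that uncertainty from the date, then compare the result with the end of the Eocene on the current geological timescale.

5. Use the words "at least". The fossil shows that the lineage was present by that time, and its origin may lie earlier.

The treePL figure elsewhere in the account is a separate result, and this sentence does not draw on it. Give the minimum straight from the dated ash, cite the fruits, and run no additional sequence analyses for this claim.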